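Automated pollen scoring is meant to give the fraction of grains that are viable. I read that some varieties carry stained blobs, probably expelled cytoplasm, which pass for extra viable grains. Raising the minimum size for viable grains should exclude them.

Biofilm imaging has similar trouble. When viruses burst bacteria, mutants that make no matrix can still clump, and software credits them with biofilm. A maximum area, backed by a matrix stain, deals with that. Both methods accept a silhouette as proof of identity.

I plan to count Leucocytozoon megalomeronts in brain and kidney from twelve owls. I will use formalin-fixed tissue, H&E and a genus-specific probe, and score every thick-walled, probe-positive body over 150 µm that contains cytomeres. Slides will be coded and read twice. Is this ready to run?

My rule also trusts an outline, so anything else that makes that outline will swell the count. My equivalent of the blobs and clumps is a blood vessel packed with ordinary meronts, which can reach 300 µm and look encapsulated. I would record too many megalomeronts and too few meronts. The probe labels both, and a size filter won't separate them.

So I must first test whether each capsule is a vessel wall. I'll stain an adjacent 2 µm section for smooth muscle actin, and look for a cellular lining, erythrocytes inside an intact wall, and vascular branches. Where actin and anatomy agree, I'll record an intravascular meront cluster. I'll reserve "megalomeront" for one enlarged host cell with a central body, its swollen nucleus, and leave the rest undetermined.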